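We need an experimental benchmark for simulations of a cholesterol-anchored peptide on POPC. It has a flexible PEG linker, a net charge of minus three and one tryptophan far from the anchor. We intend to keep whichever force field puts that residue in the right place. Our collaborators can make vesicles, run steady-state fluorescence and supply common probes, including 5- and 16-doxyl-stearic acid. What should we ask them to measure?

Ask yourself first whether a proposed measurement has a coordinate hidden in its assumptions. Proximity methods give the target's position only if the partner's is known. When the partner roams, substituting its nominal position builds a systematic error into the benchmark.

That is the risk with the doxyl pair. On a peptide like yours, a solvent-exposed tryptophan can be quenched by 16-doxyl and untouched by 5-doxyl, probably because the nominally deep group visits the interface. You would set your target 1–2 nm too far in, and might reject the correct force field for one that overburies the residue.

Don't convert that pattern into a depth or a restraint. Benchmark against water exposure, and request these measurements:

- Acrylamide titrations should be run in buffer and with vesicles, exciting at 290 nm, for both tagged and untagged peptide. A surface tryptophan retains roughly 60–100% of its quenching constant, though that range comes from a single peptide family. A buried one should lose much more.
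- Emission spectra should be compared in the same two conditions. Burial usually brightens and blue-shifts them. A red shift is possible if anchoring breaks up aggregates that shielded the residue in buffer.
- Binding should be confirmed with di-8-ANEPPS, using the 455/525 nm excitation ratio at 670 nm emission, since free peptide is exposed too.

If these show a bound peptide with an accessible tryptophan, favour the force field that keeps it at or just above the headgroups.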